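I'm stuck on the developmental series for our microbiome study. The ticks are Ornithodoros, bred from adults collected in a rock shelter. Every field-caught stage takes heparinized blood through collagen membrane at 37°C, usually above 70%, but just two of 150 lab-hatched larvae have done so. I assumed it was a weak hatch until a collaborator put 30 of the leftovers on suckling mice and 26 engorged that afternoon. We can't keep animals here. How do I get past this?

The mice show that the larvae can feed, so they're probably too small for the membrane. Try immersing them in blood. This works for Ornithodoros tholozani, but may not for other species, so check engorgement, survival and moulting in a few tubes first.

1. Put five larvae, 14 to 32 days after hatching, in a 1.5 mL tube with 100 µL of heparinized bovine blood, at most a week old. Leave overnight at 35°C.

2. Wash three times in PBS, dry on tissue and house singly in ventilated tubes at 25°C and 80% humidity in darkness. Return to membranes for nymphs.

3. If immersion fails, confine 20 to 30 against Parafilm stretched almost to tearing, for two hours in darkness at 37°C. Rub it with mouse hair or bedding if they won't probe. If they probe without filling, or it leaks, try silicone on lens paper, about 50 µm or thinner.

Failing that, have your collaborator feed the larvae under their animal approval and return them as nymphs. Immersion, host blood and skin contact can alter the microbiome, so sample unfed larvae, the blood before and after incubation, the final wash and any scent material as controls.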